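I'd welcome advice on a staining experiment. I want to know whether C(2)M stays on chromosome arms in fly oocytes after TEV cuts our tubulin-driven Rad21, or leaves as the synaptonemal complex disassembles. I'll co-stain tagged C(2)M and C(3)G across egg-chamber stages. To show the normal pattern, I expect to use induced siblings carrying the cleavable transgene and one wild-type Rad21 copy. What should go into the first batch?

Include uninduced females of your experimental genotype. One wild-type copy suffices in null/+ flies, yet after transgenic Rad21 is cut, it prevents only about half the shift toward early complex disassembly. Your siblings could therefore make premature C(2)M loss look normal.

Score those siblings as a separate partial-loss group, blind, beside induced homozygotes, null/+ females and protease-only females. The picture differs among labs, so use your C(3)G channel to check the effect in your hands. Provided the last two groups look normal, judge C(2)M retention against the uninduced females at each stage.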